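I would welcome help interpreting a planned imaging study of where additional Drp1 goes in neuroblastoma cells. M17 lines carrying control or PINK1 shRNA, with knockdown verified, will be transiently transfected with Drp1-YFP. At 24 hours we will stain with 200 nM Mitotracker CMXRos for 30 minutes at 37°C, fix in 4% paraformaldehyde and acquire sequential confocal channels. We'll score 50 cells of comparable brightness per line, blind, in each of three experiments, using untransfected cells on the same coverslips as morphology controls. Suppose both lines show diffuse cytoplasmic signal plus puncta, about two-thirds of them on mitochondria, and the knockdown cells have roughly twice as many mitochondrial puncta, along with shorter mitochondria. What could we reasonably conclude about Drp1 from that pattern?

Your puncta are made of a tagged, overexpressed protein, so I would first ask whether YFP creates them. YFP can dimerise weakly, and tagging can alter Drp1 assembly. However, both lines receive the same construct and you are matching brightness. The tag might raise counts in both, but to explain a doubling it would have to behave very differently after knockdown. A diffuse pool with mostly mitochondrial puncta is also what normal Drp1 looks like, so this is an unlikely explanation.

CMXRos uptake depends on membrane potential, which PINK1 knockdown can lower. Unstained stretches could make mitochondria look shorter and their puncta look cytoplasmic. At 200 nM, though, partly depolarised mitochondria should generally remain visible, and missing some would reduce your knockdown count rather than double it.

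Extra Drp1 can also shorten mitochondria itself. Your untransfected neighbours address that directly, by showing whether knockdown cells already have shorter mitochondria without the construct.

You could reasonably conclude that the added Drp1 forms about twice as many mitochondria-associated assemblies in the knockdown line, consistent with increased Drp1 recruitment and fission. Since the mitochondrial share stays near two-thirds, the other puncta have increased too, so I would describe this as more Drp1 assembly, mostly on mitochondria, without claiming a stronger preference for them. Fixed images won't tell you whether puncta form faster or persist longer, and showing that Drp1 causes the shortening would require inhibiting it, for example with Drp1 K38A.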